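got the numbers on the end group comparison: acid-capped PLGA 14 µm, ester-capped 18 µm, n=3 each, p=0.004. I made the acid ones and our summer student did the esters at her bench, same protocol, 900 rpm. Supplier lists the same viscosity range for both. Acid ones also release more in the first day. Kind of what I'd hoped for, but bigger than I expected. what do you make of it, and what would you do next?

The difference could be real, but you can't yet credit it to the end groups, because polymer, operator and bench all changed together. The p-value says the two sets differ without saying why.

My first suspect is the setup. Two stirrers set to 900 rpm can mix quite differently, and the bar, beaker or way of adding the organic phase could easily account for 4 µm. A true end group effect comes next, and the direction is plausible, since acid ends can lower interfacial tension. The third possibility is molecular weight, as supplier viscosity ranges are broad. Get the inherent viscosity of each lot from its certificate of analysis.

The faster first-day release isn't independent confirmation. Acid-capped PLGA does take up water more readily, but 14 µm particles also have about 30% more surface area per gram than 18 µm ones. A difference in drug loading could contribute too, so measure that on the six batches you have.

The quickest check is for you to make the ester polymer at your bench while the student makes the acid one at hers. If you still get about 14 and she gets 18, it's the setup or technique. If the sizes follow the polymers, it's the material, and anything in between suggests both. One batch each will give you a hint, and three each will complete a balanced comparison. Add a repeat of each original condition to catch drift, share one surfactant stock, and size coded samples the same way. Then analyse with both polymer and operator as factors.

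For release, compare batches of similar size and loading in the same run, adjusting the stirring speed to match sizes if necessary. Sample at about 1, 4, 8 and 24 hours, since a gap already present at one hour points to drug at or near the surface. If the acid-capped particles still release faster, and the lot viscosities are close, you have a good case for an end group effect.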